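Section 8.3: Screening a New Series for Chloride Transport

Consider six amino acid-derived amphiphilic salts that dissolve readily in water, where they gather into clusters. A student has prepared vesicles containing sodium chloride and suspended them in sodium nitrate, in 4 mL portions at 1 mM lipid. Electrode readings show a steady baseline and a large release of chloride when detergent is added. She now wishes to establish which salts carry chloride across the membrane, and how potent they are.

Although water seems the natural stock solvent, solubility does not guarantee effective delivery. A self-associating salt that gives modest efflux from DMSO may give essentially none from plain water. The default is therefore a 5 mM stock in neat DMSO, added undiluted to stirred vesicles. Any negative obtained from an aqueous stock should be repeated this way.

The aliquot equals (mol%/100) × lipid concentration × suspension volume / stock concentration. Here, a starting dose of 10 mol% requires 80 µL. Raise the dose by volume, since changing the stock concentration can alter aggregation, and let leakage in matched DMSO blanks set the ceiling. Half-efflux may require well over the starting dose. Estimate it from a Hill fit of efflux at 270 seconds.

This default rests on one compound family, and experience differs among laboratories. In pH-gradient assays, 95:5 water/ethanol can serve as well as DMSO, a contrast that remains unexplained. The student should test representative salts from all three solvents, holding assay, dose and vesicle batch constant, and quote stock solvent and concentration beside every potency.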